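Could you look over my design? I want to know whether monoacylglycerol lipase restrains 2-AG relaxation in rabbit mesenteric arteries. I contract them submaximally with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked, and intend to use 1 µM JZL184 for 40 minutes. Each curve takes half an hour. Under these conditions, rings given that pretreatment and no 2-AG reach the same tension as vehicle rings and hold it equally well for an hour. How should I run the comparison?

Go ahead with 1 µM. The concentration needs lowering when an inhibitor relaxes the vessel itself, since that can imitate potentiation. This reportedly happens above 300 nM JZL184 in rat mesenteric arteries. Your treated rings contract normally and hold their tension for longer than a curve lasts, so that concern does not apply.

Pair rings from each rabbit, giving one JZL184 and the other matched solvent for 40 minutes. Once the contraction is steady, add 2-AG cumulatively from 1 nM to 10 µM. At each step, divide the fall in tension by the initial contraction above baseline and multiply by 100.

If the curves level off, fit them and compare pEC50 values within animals. Otherwise, compare the areas under them. A leftward shift or larger area with JZL184 supports the idea that the lipase limits relaxation, and you can read it that way as usual. Should you later change the vessel, constrictor or inhibitor, record the tension without 2-AG again under the new conditions.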